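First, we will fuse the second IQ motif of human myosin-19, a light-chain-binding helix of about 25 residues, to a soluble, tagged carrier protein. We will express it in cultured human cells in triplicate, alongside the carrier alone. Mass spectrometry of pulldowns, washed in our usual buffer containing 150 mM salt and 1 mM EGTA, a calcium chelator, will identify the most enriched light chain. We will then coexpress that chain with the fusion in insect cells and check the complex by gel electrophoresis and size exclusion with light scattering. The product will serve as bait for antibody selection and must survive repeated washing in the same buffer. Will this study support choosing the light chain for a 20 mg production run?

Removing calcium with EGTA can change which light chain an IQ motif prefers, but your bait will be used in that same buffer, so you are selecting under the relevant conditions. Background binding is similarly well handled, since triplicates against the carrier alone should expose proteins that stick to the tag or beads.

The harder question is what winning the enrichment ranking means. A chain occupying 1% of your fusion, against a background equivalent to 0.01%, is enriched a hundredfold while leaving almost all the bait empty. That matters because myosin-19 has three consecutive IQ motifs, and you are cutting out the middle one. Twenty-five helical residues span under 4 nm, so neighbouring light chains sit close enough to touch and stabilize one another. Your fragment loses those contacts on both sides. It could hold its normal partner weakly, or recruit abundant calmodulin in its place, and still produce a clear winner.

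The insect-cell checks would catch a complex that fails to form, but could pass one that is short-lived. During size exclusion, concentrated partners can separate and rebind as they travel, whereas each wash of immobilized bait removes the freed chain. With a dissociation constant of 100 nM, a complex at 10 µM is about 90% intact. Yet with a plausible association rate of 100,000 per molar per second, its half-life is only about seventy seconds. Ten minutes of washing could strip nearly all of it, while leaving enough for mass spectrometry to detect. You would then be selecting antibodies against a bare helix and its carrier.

But would such a chain be likely to win your screen? The pulldown is itself a series of washes of immobilized bait, in the very buffer the product must tolerate. After ten minutes, a chain with a seventy-second half-life retains about one part in four hundred, whereas one with an hour's half-life retains about 90%. The ranking therefore strongly favours the durability you need. A poor binder would have to lead that ranking and then also remain fully loaded through purification and size exclusion, which is possible but unlikely.

The missing neighbours matter less than they first appear to, as well. Losing weak or calcium-dependent partners could misrepresent what intact myosin-19 carries, but your product is the same isolated helix that you are screening, with room for just one chain.

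Yes, I am fairly confident that the study will support your choice. Run it as planned, and take the most enriched chain into the 20 mg run once your gel and light scattering show a one-to-one complex.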